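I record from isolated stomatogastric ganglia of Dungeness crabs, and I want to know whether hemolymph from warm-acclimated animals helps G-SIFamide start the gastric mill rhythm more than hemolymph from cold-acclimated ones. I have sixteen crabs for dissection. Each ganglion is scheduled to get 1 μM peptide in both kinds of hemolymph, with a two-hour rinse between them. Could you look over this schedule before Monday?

Randomize eight ganglia to each acclimation group, and give each one peptide in hemolymph only once. In Jonah crabs, that exposure suppresses later gastric mill activation for hours despite rinsing, so your second treatment could look falsely weak. Pyloric acceleration survives and cannot demonstrate recovery.

Compare the fraction of time spent rhythmic between groups. Recognize the rhythm by inferior cardiac neuron bursts of at least one second with pyloric interruptions, without requiring lateral and dorsal gastric alternation.

Dungeness crabs may differ, but reuse ganglia only if a pilot shows that repeating your strongest treatment reproduces its gastric mill response.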